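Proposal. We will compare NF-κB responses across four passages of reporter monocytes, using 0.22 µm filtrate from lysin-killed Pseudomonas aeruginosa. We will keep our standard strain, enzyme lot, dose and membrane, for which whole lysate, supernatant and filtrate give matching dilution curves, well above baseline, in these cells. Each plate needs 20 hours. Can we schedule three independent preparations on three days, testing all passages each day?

Review. The schedule assumes that a processed fraction can represent the original sample. That fails when the active material is concentrated in what processing removes. Some lysin supernatant loses all its NF-κB activity on filtration, possibly because it is held in aggregates with the enzyme, and three runs would then only compare baselines.

For that to happen, however, your filtrate would have to be weaker than the material it came from. Your matching curves show that neither spin nor membrane removes appreciable activity under these very conditions.

Go ahead with the three days and filter as planned. Put all four passages on each plate, run dilutions in triplicate, normalise each passage to its own vehicle wells, and treat the preparation as the replicate.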